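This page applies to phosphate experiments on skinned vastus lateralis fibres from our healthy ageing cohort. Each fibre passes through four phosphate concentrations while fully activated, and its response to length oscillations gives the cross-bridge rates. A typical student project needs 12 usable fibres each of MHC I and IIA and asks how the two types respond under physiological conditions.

The usual first instinct is to protect fast fibres by cooling, but this can alter their response, and their fragility appears protocol-dependent.

1. Fix both ends with glutaraldehyde to strengthen the attachments.
2. Activate once at 15°C and relax, so the fibre settles before warming.
3. Test at 37°C for about three minutes, oscillating by 0.05% of length to limit strain.
4. Budget 13–14 fibres per type, because only about 5%, or cautiously 12%, should need excluding.
5. Reject and log tension losses over 10%, since the evidence is limited and covers these precautions only in combination.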